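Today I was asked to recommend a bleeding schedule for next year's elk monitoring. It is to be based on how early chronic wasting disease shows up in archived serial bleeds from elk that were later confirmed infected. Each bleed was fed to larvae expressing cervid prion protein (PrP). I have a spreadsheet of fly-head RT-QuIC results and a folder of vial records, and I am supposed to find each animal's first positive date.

The schedule depends on what I count as positive, and that cannot be the RT-QuIC column. That readout works after brain feeding, whereas infected blood impairs climbing and shortens life without detectable seeding. I could wrongly conclude that these elk never had positive blood.

I need the folder to contain repeated climbing counts, deaths, same-driver non-PrP flies, and controls fed buffer or matched infected and uninfected blood. Otherwise we must rerun the archive.

I will calculate (N + top − bottom)/(2N) from total flies and zone counts, then fit each vial's slope against age. A bleed is presumptively positive if it steepens the decline significantly relative to uninfected blood, in PrP flies alone. Shorter survival by log-rank test adds support.

Blood can register about three months after infection, but early effects are weaker, so I will label earlier blank bleeds "not detected". With no validated cutoff, I must fix the threshold and follow-up using known donors and check them on a separate blinded panel. Only then can I propose dates, provisionally, because field sensitivity is unknown.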